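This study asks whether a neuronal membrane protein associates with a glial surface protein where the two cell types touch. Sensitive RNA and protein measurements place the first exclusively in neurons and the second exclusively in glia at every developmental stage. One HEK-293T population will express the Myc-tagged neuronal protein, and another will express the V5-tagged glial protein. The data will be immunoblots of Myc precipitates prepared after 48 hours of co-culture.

**Design rationale.** Expressing one protein per population can give a false negative when the bait needs partner in its own membrane to engage a neighbouring cell. That concern arises chiefly for proteins that naturally share a cell. These neurons lack the glial protein, so the planned co-culture already reproduces the arrangement in tissue. The standard design will be used.

**Measurement.** Inputs and precipitates will be probed for Myc and V5 at unsaturated exposures. For each independent co-culture, precipitated V5 signal will be divided by precipitated Myc signal.

**Controls.** A mix lacking the neuronal protein will reveal nonspecific recovery, and a mix lacking the glial protein will reveal antibody cross-reactivity. Separately grown populations will be lysed and then pooled to measure association in the tube.

**Interpretation.** Association across cells will be supported if the ratio consistently exceeds the cross-reactivity and pooled-lysate values while the bait-free precipitate stays clean. Such a result will not be described as proof of direct binding. A negative result will be reported as no association detected in this assay.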